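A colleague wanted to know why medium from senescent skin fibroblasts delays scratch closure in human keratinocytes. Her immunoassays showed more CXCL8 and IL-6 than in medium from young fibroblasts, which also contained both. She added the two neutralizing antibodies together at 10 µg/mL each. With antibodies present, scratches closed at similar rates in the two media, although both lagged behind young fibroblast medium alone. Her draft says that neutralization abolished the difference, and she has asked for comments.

The draft does not yet show rescue, because matching a control that the antibodies have slowed is not restoring migration. Nor does the experiment exclude these factors. If keratinocytes need a little and are hindered by a lot, saturation carries them from too much signal to too little. The repeat should look for a dose that removes just the surplus.

1. Use the paired immunoassays to calculate 1 − young/senescent for each factor. A threefold rise suggests blocking about two thirds. This is an untested way to rank batches and cannot be converted directly into an antibody dose.
2. Run a dose series in the scratch assay, which is the most important change. Begin with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, moving the range to suit potency and cytokine load. Steps larger than twofold could miss the window.
3. Test the antibodies separately and combined, since the combination may need less of each.
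4. Put every dose in both media. Include isotype matched for total IgG in each, plus a positive control such as serum, if it suits these cells.
5. Using percentage closure, calculate rescue as (senescent with antibody − senescent with isotype)/(young with isotype − senescent with isotype).
6. Select the lowest dose giving a value near 1 without slowing cells in young medium. Repeat it and the doses on either side with independent batches, and titrate again when cytokine levels change.

Rescue that appears and then vanishes as the dose rises, with slowed controls and inert isotype, would suggest over-neutralization. If controls slow and nothing rescues, she should try lower and intermediate doses before pursuing other mediators.

A bell-shaped response is only a hypothesis for these cells, and nonspecific antibody effects remain possible. Adding graded recombinant factors to young medium will show whether an excess really delays closure.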